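To keep mouse cells dividing indefinitely, biologists give them large T, a protein that suppresses the growth brake p53. Severe, prolonged DNA damage can nevertheless turn on p53's target genes, probably because enough of the brake escapes suppression.

Botanists likewise use chemical switches to keep a hormone-making gene quiet until needed. But a leaky switch can promote growth by itself, masking the gene's benefit. In both fields, "off" can mean merely "low".

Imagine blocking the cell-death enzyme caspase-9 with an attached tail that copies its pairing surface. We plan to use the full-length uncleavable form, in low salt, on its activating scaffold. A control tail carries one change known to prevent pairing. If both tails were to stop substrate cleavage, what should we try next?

That single change, like large T or the switch, may leave enough function to matter. Here the boost would come from attachment, which holds a weak binder against an undamaged surface. We might wrongly decide that any tail ruins the enzyme.

Such a mutant tail can shut this form down entirely, probably by still sticking, and forms that pair more strongly may also hold it harder. Try a scrambled tail, with the same amino acids and linker but the crucial contacts misplaced. Compare equal concentrations of tailless, original-tail and scrambled-tail enzyme on the same scaffold in the same buffer. Trust the block if the original inhibits while the scramble leaves activity untouched.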